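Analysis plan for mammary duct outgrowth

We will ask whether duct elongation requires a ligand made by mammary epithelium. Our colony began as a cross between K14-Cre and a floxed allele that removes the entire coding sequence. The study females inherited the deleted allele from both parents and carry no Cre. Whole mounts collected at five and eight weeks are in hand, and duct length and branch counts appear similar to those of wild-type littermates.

Cre deletes cell by cell, so even an early, established driver can spare cells that mask a defect which a later driver uncovers. Such negatives apply only to the genotype until near-complete loss is shown. Reports of this vary between labs, so readers should measure deletion in their own conditional crosses.

Our females inherited two deleted alleles, leaving no cell with a working copy, and need no second driver. We will compare littermates as usual. If confidence intervals exclude meaningful differences, we will call the ligand dispensable for these traits at these ages.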